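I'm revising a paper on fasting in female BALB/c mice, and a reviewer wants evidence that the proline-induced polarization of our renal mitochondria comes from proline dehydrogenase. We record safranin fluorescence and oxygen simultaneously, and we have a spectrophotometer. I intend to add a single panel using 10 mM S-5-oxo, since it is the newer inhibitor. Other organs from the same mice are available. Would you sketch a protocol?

Build that panel around tetrahydro-2-furoic acid (THFA). Although S-5-oxo is newer, its effect depends on the organ. Expect 10 mM to reduce proline respiration in liver and do practically nothing to it in kidney, while THFA reduces both. Your proposed panel could seem to refute a correct claim.

1. Isolate liver mitochondria alongside the renal ones, so that S-5-oxo has a positive control.
2. Record both signals with 5 mM proline and 2 mM ADP. Keep out glutamate and malate, which hide the proline response, and succinate, which is synergistic with it.
3. Give THFA at 2, 5 and 10 mM, with S-5-oxo and vehicle in separate runs. Use identical proline for fed and fasted animals, since more substrate weakens competitive inhibition.
4. In fresh runs, add rotenone and atpenin A5, then myxothiazol. Only the last should eliminate polarization, because electrons from this enzyme bypass complexes I and II but need complex III.
5. Test the enzyme with each inhibitor at equal concentrations. Mix 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate (pH 7.4), and hold at 25 °C for 30 minutes.
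6. Stop with half a volume of 10% trichloroacetic acid, and add a tenth volume of freshly made 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a blank lacking proline. Dividing by 2.58 and by the path length in cm gives mM product.

If THFA suppresses polarization and enzyme activity, and step 4 behaves as described, you can answer the reviewer even if S-5-oxo does nothing. Show the liver traces too, because the organ difference has so far come from one group. Also inspect your safranin signal closely, as it may catch a weak S-5-oxo effect that oxygen uptake misses.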